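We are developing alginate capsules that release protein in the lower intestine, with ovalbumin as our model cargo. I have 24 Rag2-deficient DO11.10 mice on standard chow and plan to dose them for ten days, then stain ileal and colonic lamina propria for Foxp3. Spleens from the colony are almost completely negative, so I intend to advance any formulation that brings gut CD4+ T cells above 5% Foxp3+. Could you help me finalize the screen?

Replace the 5% cutoff with a measured baseline, because empty capsules might pass it. Without ever receiving ovalbumin, these mice can have a higher intestinal Treg percentage than wild type, whose lamina propria typically holds 10–30%. This happens despite essentially no thymic Tregs and very few splenic ones. Cross-reactive food or microbial antigen probably drives it, helped by local TGF-β and retinoic acid. The evidence is limited and labs disagree, so establish what your colony does.

1. Before dosing, stain ileum and colon from untreated transgenic and wild-type mice. Include thymus, spleen, mesenteric nodes and any epithelial fraction you will score.
2. Compare chow with a purified casein diet, ideally begun before weaning. Expect it to reduce any background but leave some behind.
3. If untreated gut contains Foxp3+ cells, confirm that they stain with the clonotypic antibody KJ1-26, are missing from the thymus and decline on purified diet. Helios, Neuropilin-1 and Treg-specific DNA demethylation can all look thymic in these cells, so they cannot assign origin. Frequent CD101 expression is only supporting evidence.
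4. Compare each loaded formulation with empty capsules on the same base diet, tissue by tissue.
5. Report absolute Treg numbers too, calculated as the total CD4+ T cell count multiplied by the Foxp3+ fraction. A large share of a sparse population may be very few cells.
6. To claim new conversion, exclude expansion of resident Tregs. Transfer sorted naive Foxp3-negative cells into congenically marked hosts and dose those. Alternatively, cross in a Foxp3-driven diphtheria toxin receptor, deplete, and verify depletion in the gut before dosing.
7. Test your best formulation with an ovalbumin challenge, such as a skin inflammation assay. Background Tregs can be present without protecting the animal.

Advance the capsules that raise Treg numbers above their matched control and reduce the response to challenge.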